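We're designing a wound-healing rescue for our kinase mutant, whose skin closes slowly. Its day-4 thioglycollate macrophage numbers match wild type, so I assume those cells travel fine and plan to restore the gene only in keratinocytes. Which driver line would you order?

Hold the order, because macrophages remain candidates. Slower arrival could offset slower departure and leave your totals unchanged.

Repeat the thioglycollate, randomizing each genotype on day 4 to intraperitoneal lipopolysaccharide (1.25 µg) or PBS, and count lavage macrophages after four hours. Wild-type numbers must clearly drop. A smaller proportional drop in mutants, tested as the genotype-by-treatment interaction on log counts, suggests defective exit. Regardless of the outcome, compare LPS-naive cells in transwells, both with and without MCP-1. Set macrophage migration aside only if both assays show equivalence within preset margins.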